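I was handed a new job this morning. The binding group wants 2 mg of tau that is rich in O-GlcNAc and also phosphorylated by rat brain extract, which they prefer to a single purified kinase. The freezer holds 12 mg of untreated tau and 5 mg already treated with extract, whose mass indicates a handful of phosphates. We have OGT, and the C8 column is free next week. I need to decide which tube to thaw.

If I grabbed the phosphorylated tube, I would deliver tau with only crude sugar occupancy, because even a few phosphates spoil C8 enrichment. Any help they give OGT is modest. So I will glycosylate the untreated stock, cut narrow C8 fractions and keep those with the most sugar, counting one GlcNAc per 203 Da gained. I will desalt the poor fractions and send them through OGT and C8 again. The extract comes last, since sugar barely changes overall phosphorylation. I must add 10 µM PUGNAc then, or the extract's O-GlcNAcase could undo my work.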